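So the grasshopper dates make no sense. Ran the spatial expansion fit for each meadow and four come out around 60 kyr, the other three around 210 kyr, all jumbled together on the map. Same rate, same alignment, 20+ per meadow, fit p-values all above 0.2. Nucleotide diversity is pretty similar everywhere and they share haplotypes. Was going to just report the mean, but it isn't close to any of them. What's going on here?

My best bet is that your meadows share one history with two mismatch peaks. The spatial model allows only one peak away from zero, so it tends to follow whichever is dominant, and sampling noise picks the winner in each meadow. That would explain two tight groups of dates with similar diversity, shared haplotypes and no geographic pattern. The fit can pass while ignoring a peak, so the p-values don't vouch for either date. Don't report the mean, since both dates may mark real events.

The quickest check is to overlay each meadow's observed and fitted curves and see which hump tau follows. Plot the pooled distribution too, since single meadows can lose a hump by chance, but check that both recur within meadows, because structure also creates peaks. See whether the 60 kyr meadows have larger theta and whether the bootstrap intervals span both dates. Then take one young and one old meadow, drop a few animals at random and refit, 10 to 20 times each. If a single meadow gives both dates, the split among meadows is an artefact of fitting. For a figure, fix tau across a grid, refit the other parameters and plot SSD, looking for two similar dips.

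Two recurring humps could mean successive expansions, but secondary contact or old subdivision can look the same, so map the clusters in your haplotype network. If they are distinct lineages, the older date reflects their split, and you should fit each separately. Grasshoppers are notorious for nuclear copies of mitochondrial genes, so check any divergent cluster for double peaks and, if the gene is coding, stops and frameshifts.

To assess two expansions, simulate both one and two in SPLATCHE (which may need modifying), matching your sample sizes, and compare your curves with the 95% envelopes of 1,000 replicates. Nonsignificant Tajima's D or Fu's Fs doesn't rule them out. A BEAST skyline is a useful comparison because it uses the genealogy rather than just pairwise differences.

If there is only one hump and ΦST is near zero, pool, refit with 1,000 bootstraps and repeat the subsampling. If both persist, date each as years = mode × generation time/(2 × sequence length × rate per site per generation), giving ranges across meadows and plausible rates. Treat two expansions as provisional, since settling it would take nuclear loci more than extra grasshoppers.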